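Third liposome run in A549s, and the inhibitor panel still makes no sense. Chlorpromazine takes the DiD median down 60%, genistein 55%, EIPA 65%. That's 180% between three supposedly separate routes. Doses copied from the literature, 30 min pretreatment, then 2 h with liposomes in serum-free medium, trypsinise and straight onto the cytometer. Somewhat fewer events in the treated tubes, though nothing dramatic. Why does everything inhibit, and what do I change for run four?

My best bet is that the drugs are hitting more than their nominal routes, helped by stress from 2.5 hours without serum. The percentages needn't sum to 100 anyway, because the pathways share machinery, but three such similar drops suggest a common cause. Literature doses often transfer poorly, and chlorpromazine in particular is harsher without serum to bind it.

Toxicity is the first thing to exclude, given the lower event counts. For run four, add a viability dye such as DAPI, collect the floating cells too, and take medians from live singlets. Match the DMSO across all wells, including the control, as a solvent effect would also pull everything down together.

Then titrate each drug against known cargo. I'd try chlorpromazine at 2.5, 5 and 10 µg/mL, genistein at 50, 100 and 200 µM, and EIPA at 10, 25 and 50 µM. Test all three against both transferrin for clathrin and 70 kDa dextran for macropinocytosis. Keep doses that leave viability above 90% and block the intended marker while sparing the other. Genistein should spare transferrin, but it is a broad kinase inhibitor and won't establish caveolar uptake alone. If you only have time for one plate, test your current doses against transferrin with the viability dye. If all three suppress it, the panel isn't selective.

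Pretreatment may also reduce surface binding, lowering DiD whatever the route. That is uncertain for liposomes, so check it: pretreat with each drug or vehicle at 37 °C, bind liposomes at 4 °C and lift with cold EDTA, as trypsin can strip them. Express the cold and warm signals as fractions of their own vehicle controls. If they fall similarly, lost attachment could explain your result. A much larger warm drop suggests impaired entry.

Shorten liposome uptake to 30 to 60 minutes with the drugs present, which limits both stress and rerouting. Wash cold and keep harvested cells on ice. It is also worth removing unincorporated DiD by size exclusion and running a vehicle tube first and last to catch drift.

If selective, non-toxic doses still all inhibit while binding holds up, the liposomes probably do use several routes, which is common and reportable. To pin down one, move to siRNA against clathrin heavy chain or caveolin-1, confirming knockdown by western blot.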